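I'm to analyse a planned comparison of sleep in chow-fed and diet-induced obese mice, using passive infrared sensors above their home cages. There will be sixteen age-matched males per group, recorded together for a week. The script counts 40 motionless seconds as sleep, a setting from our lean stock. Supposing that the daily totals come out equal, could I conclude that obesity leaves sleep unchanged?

Age would be the usual objection, since fattening takes months, but these groups are matched.

I'm less comfortable that the definition of sleep comes from one side of the comparison. A rule like that assumes everyone shares the original subjects' properties, and so tends to report that they do. I remember this from antifungal peptides: a dose increase suited to one that weakens in growth medium can stop growth with a relative that doesn't, probably partly because their salt tolerance differs.

My fixed factor is the 40 seconds, and my unexpected relative could be the obese mouse. Equal totals might mean equal sleep, or that the script has flattened a real difference. With beam breaks, that flattening does occur. The one to two extra hours seen by EEG can vanish, for reasons still unknown. Our sensors detect moving body heat, so I can only suspect the same of them.

I therefore couldn't claim unchanged sleep. Nor would agreement across cutoffs reassure me, as 20, 30, 40 and 50 seconds all fail with beams, and diet can change sleep without activity following. I'll label the output locomotor activity and request simultaneous EEG/EMG in both groups, day and night. Unless the sensor's mean error differs between groups by far less than an hour daily, I'll take sleep from EEG alone.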